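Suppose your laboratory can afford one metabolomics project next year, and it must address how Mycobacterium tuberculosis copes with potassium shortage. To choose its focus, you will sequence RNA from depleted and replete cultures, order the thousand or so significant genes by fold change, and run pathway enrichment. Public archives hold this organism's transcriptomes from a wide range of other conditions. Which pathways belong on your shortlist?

Each fold change reflects both your treatment and how readily that gene moves in general. In this organism, your ranking therefore favors habitually variable pathways. So estimate each gene's variability from diverse archived samples, as its standard deviation of log expression corrected for mean expression. Among your significant genes, does it correlate positively with absolute log fold change? If so, regress it out and report enrichment both ways. We don't know that the adjusted answer is more accurate. Keep pathways that disappear on your shortlist, and confirm newcomers independently before spending the budget on them.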